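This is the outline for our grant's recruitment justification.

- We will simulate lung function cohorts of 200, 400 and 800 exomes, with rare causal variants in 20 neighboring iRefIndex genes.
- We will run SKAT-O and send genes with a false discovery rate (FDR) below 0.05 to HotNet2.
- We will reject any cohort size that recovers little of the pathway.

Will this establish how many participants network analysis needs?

As written, it could overstate the recruitment you need. That input cutoff pushes sensitivity toward single-gene levels, and HotNet2 cannot run with under 20 genes, so you might reject a usable cohort size. Substituting the top 50 or 100 would make over half the findings wrong.

At each size, assign −log p heat to genes with FDR < 0.5, or the leading 20 if that list is longer, and zero elsewhere. Anticipate precision climbing from roughly half to 90% across your range, assuming the best edge threshold. Make this change before setting a recruitment target.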